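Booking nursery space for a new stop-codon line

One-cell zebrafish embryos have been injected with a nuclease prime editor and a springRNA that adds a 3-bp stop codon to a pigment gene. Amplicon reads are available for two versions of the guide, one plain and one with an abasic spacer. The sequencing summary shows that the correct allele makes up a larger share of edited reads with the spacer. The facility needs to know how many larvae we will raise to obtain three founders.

1. Recalculate each embryo's result as yield, meaning exact reads divided by all reads. Animal numbers depend on how common the allele is overall.
2. Budget no gain for the spacer. It suppresses scaffold copying, but in embryos the lost faulty products do not detectably become exact ones. The share among edited reads can rise simply because the denominator shrinks.
3. If yield is low, order a pegRNA before booking more tanks. Follow the scaffold with a homology template of about 13 nt, the reverse complement of the insert, and a 10–13 nt primer-binding site. Expect several times more exact insertions, probably because the arm aligns the second junction.
4. Inject the end-protected guide with the editor, incubate at 32°C, and sequence about ten embryos individually. Few loci have been examined, so confirm the gain at yours.
5. Make a provisional booking using the design with the best yield.
6. Outcross the first adults and sequence their offspring, since germline transmission needs its own measurement. Divide three by the fraction of adults that transmit to estimate how many to screen, and allow extra for chance and losses.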